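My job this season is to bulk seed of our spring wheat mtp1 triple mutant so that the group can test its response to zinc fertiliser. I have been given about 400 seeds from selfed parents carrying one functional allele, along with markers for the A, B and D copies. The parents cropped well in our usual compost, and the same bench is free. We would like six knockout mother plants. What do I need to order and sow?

Those parents cropped well because one working allele is enough to keep wheat fertile in compost. With none, the nodes stop retaining excess zinc, and it reaches toxic levels in the flowers without any supplement. I should expect both sexes to fail, which rules out hand pollination. A leaner soil at 20 mg/kg, half the compost level, would give me tall plants with empty ears. I must therefore restrict zinc severely from the start.

First, I will genotype at least 180 seedlings early, since knockouts may make up only one in thirty. I will keep some single-allele plants in compost as insurance.

Second, I will wash the knockouts' roots until no compost remains, as any left behind brings zinc with it. They go into sand and perlite, half and half by volume, beside wild-type siblings.

Third, I will make feed with only 0.005 µM ZnSO₄. The rest is 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, with 2.5 mM MES at pH 5.8. I will apply it every Monday, Wednesday and Friday until maturity.

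Fourth, I will test pollen with iodine just before anthesis, looking for black, starchy grains. Starchless pollen and anthers of 2–2.5 mm instead of about 4 mm would suggest continuing toxicity. Alexander stain alone could fool me, since partly filled dead pollen goes red too.

Fifth, if fertility disappoints, I will measure anther zinc before altering anything. Around 90 mg/kg is normal, while values above about 230 point to excess.

The evidence covers only a few plants of one cultivar, so seed set against the siblings is my real check. The fertiliser work should start from this feed and pilot upwards, because intermediate doses are untested.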